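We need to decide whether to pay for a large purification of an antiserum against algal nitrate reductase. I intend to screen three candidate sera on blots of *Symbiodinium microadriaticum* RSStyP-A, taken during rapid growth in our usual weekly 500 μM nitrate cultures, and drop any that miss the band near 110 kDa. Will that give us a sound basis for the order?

That screen could make you discard a good serum, because RSStyP-A thriving in routine nitrate medium shows little or no detectable enzyme. Use the preparation known to give this strain a band. Withhold nitrogen for four days in f/2, add 500 μM nitrate with no ammonium, and collect after three and six hours in the light (150 μmol photons per square metre per second). Test all three sera on equal loads of those extracts, confirming loading with cytochrome f, and order the one with the cleanest band at the expected size.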